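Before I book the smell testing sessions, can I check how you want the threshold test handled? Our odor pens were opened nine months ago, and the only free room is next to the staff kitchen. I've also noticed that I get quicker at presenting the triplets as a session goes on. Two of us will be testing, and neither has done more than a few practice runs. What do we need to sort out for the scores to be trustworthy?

I would hold off booking until you have fresh pens, an odor-free room and a week or so of practice. Assuming these are Sniffin' Sticks, this is how I would handle it.

1. Replace the threshold set unless the supplier confirms it is good nine months after opening. The weak dilutions cannot be checked reliably by sniffing. Keep the old set for training, and use one odorant throughout, either n-butanol or phenylethyl alcohol.

2. Try to borrow a quiet, ventilated office elsewhere. Failing that, test before the kitchen gets used, with the door shut and cooking paused. Have someone walk in from outside to check for smells, since you will adapt to them.

3. Fix the pace with a silent timer, because speeding up increases adaptation just when the scored reversals occur. Hold each pen about 2 cm below the nostrils for three seconds, recap it immediately, and allow 30 seconds between triplets.

4. Follow one written staircase. Blindfold the participant, demonstrate the odor with pen 1, then start at 16, randomizing the odor pen's position among the two blanks. Require a choice and give no feedback. Go stronger two levels at a time until they are correct twice running, which is the first turning point. Then move in single steps, weaker after two correct answers and stronger after one miss. The score is the mean of the last four of seven turning points. Agree beforehand how to score people who reach either end.

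5. Do about five full tests each while the other watches, then both test six to ten volunteers on separate days, alternating who goes first. Individual retests often differ by a couple of points, so look for one tester scoring consistently higher.

6. Ask participants to avoid food, smoking, gum and drinks other than water for an hour, and rebook anyone with a cold. Wear odorless gloves and no fragrance.

Book 30-minute slots, with threshold before any other smell test. Split each study group evenly between you, and keep the same tester for repeat visits.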